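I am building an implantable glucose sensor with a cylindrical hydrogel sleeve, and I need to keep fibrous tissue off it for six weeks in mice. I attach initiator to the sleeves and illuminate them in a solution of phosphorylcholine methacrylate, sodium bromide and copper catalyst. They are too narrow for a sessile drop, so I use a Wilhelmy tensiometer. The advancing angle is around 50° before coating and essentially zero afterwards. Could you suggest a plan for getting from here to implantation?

The most important change is to add free initiator to your bath. Without it, the brush can grow micrometres thick and roughen the sleeve, which can cause far heavier encapsulation than leaving it uncoated. A fall to zero suggests this overgrowth whether you measure it with a tensiometer or a drop. Prepare a batch with short chains as follows.

1. Aim for about ten repeat units, using degree of polymerization ≈ conversion × [monomer]/[free initiator].
2. Place initiator-bearing sleeves in water with 500 mM monomer, 50 mM 2-hydroxyethyl 2-bromoisobutyrate as the sacrificial initiator, 10 mM NaBr, and CuBr₂ with tris(2-pyridylmethyl)amine in a 1:4 ratio. The recipe's 50 mM catalyst is unusually high, so try lower loadings too. Include an NMR internal standard and save a starting sample.
3. Bubble argon through the bath for at least 30 minutes, then illuminate at 365 nm for 20 hours.
4. Wash the sleeves thoroughly and assay residual copper.
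5. Obtain conversion from the decline in vinyl signal relative to the standard, and calculate the chain length.
6. Verify the graft by surface phosphorus. The advancing angle should remain near its original value, and electron microscope sections should show no separate layer.
7. Run optical profilometry on bare sleeves, new sleeves and your existing batch, with the same settings and curvature correction. Aim for about 1.5 µm RMS and nothing above the bare value. A severalfold increase means remaking that batch with more free initiator.
8. Implant smooth coated sleeves and bare controls, then compare capsule incidence, thickness and collagen per area. Neither wetting nor protein adsorption can stand in for this step.

Roughness is the likely cause rather than a proven one, and the evidence is confined to one mouse strain, site and time point. Your controls will show whether the benefit carries over to your sensor.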